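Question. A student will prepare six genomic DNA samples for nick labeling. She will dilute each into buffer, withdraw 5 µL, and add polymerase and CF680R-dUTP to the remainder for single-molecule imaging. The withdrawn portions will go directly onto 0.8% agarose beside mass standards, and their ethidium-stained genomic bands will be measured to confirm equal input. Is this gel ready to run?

Model answer. The plan equates a band's brightness with the amount of one substance, which fails whenever something else visible migrates to the same place. Nick labeling offers such a substance: CF680R-dUTP stocks contain fluorescent impurities that accompany genomic DNA through agarose and exaggerate incorporation. That is why labeled reactions go through a P30 gel-filtration spin column before loading.

For this to happen, some dye stock must reach the lane. These portions are withdrawn before it is added, so they contain none of its impurities. The gel is ready. She should load the portions directly, subtract ordinary gel background, and read each band against the mass standards.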